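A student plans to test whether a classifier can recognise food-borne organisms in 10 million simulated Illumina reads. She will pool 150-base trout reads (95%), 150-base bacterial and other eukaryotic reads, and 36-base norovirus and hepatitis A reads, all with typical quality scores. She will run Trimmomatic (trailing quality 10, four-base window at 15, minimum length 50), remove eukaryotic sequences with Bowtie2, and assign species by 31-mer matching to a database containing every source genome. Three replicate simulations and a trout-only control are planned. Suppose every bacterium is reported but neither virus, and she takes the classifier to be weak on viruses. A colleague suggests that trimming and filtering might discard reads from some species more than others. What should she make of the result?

I want to know whether the viral reads ever reach the classifier, so I'll follow them through each step. They start at 36 bases. Trailing and sliding-window trimming can only shorten them or leave them alone, and Trimmomatic then discards everything under 50 bases. That minimum is meant to remove badly trimmed scraps, but here it removes every norovirus and hepatitis A read, even those of perfect quality.

So the colleague's suggestion holds in an extreme form. Quality trimming by itself should cause little species bias, because the scores are typical throughout and most 150-base reads will stay well above the cutoff. The length filter, though, removes 100% of the viral reads. All three simulations will repeat that loss, and the trout-only control cannot expose it because it tests for false positives.

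Could Bowtie2 also remove viral reads by matching them to eukaryotic sequence? Short reads are somewhat more prone to chance alignment, but losing both viruses wholesale this way is implausible, and here none get that far. I also wonder whether 36 bases is too short for classification. An intact read contains six 31-mers, against 120 in a 150-base read, and one central error can spoil all six. Still, most reads of typical quality should match a database containing their source genomes, unless the classifier demands more hits than they can supply.

I would tell her that the result says nothing about the classifier's ability to recognise viruses, because it received no viral reads. She can confirm this by counting reads by source before and after Trimmomatic. She should then simulate the viruses at 150 bases for a fair comparison, or lower the minimum length to 31 if short reads are the intended test. I would expect both viruses to appear once their reads survive.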